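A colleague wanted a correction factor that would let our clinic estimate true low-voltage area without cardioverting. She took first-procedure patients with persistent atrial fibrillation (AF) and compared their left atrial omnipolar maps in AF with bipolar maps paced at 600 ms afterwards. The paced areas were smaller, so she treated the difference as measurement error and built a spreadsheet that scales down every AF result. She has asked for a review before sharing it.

The only reference was paced far more slowly than the atrium activates in AF. Much of the supposed error is probably tissue that loses voltage at high rates, and the spreadsheet would subtract it. Expect most missing zones to return at 250 ms.

She should hold the correction and map new patients at both 600 and 250 ms, with identical settings and pacing site and 1:1 capture. Zones low at 600 ms are fixed, those low only at 250 ms are functional, and those normal at both are unconfirmed. Only the last group suggests error. Her current missing zones are indeterminate.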